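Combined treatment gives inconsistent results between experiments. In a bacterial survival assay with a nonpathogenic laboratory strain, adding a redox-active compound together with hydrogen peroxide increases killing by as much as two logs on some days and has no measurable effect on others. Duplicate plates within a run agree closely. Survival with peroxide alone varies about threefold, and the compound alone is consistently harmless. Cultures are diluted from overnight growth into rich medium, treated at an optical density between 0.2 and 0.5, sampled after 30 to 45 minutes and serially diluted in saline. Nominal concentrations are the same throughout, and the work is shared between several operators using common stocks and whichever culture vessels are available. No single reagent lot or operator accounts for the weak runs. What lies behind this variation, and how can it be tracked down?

The likeliest cause is the state of the culture at treatment, especially its density and oxygen supply. Agreement between duplicate plates only shows that plating is precise.

- Cell density sets how quickly peroxide disappears. A culture at OD 0.5 may clear it before the compound can act, and physiology in rich medium is already shifting around OD 0.3. Dilute overnights at least 1:1000 to remove stationary phase resistance, and always treat at one OD, such as 0.2.
- Aeration varies with the vessel and fill volume. Oxygen affects both respiration and redox cycling, so the same concentration can produce quite different chemistry. Use one flask type, filled to a tenth of its volume, at a fixed shaking speed and temperature.
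- Exposure time is loosely controlled. Synergistic killing can begin after a lag, making 30 and 45 minutes very different, and saline does not quench peroxide. Sample at an exact time into diluent containing catalase, around 100 to 200 U/mL, and plate promptly.
- Medium and working solutions can change within a lot. Autoclaving, light and storage alter the redox chemistry of rich medium. Use one batch kept in the dark, make working solutions fresh and fix the order of addition.

First, sort the existing runs by OD, vessel and sampling time, scoring potentiation as the log difference between the combination and that day's peroxide control. Then have one person test a single culture at OD 0.2 and 0.5, each in a well-shaken flask and a half-full tube. Include untreated and single-agent controls, sample at 15, 30, 45 and 60 minutes, and follow residual peroxide with test strips.

If weak killing tracks early peroxide loss, lower the density. If it tracks the vessel, adopt the one that works, and if it merely arrives late, sample later. Confirm the chosen conditions on three separate days.

Should the variation persist, move to a defined medium with controlled iron and retitrate the peroxide, since your dose may sit right at the threshold for synergy.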